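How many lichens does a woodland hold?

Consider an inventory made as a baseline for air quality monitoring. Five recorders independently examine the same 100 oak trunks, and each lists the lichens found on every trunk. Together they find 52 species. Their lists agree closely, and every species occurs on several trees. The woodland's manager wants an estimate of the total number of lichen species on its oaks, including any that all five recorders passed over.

Most analysts would fit a data-augmented occupancy model in JAGS and keep extending the run until R-hat for richness fell. Here they could wait a long time. Richness is a sum of inclusion indicators, and under a Beta(0.001, 1) inclusion prior these mix worst when almost nothing was missed. R-hat can exceed 1.5 or become infinite. Other samplers and priors may behave differently.

Begin by gauging completeness. Draw occupancy ψ and detection p from a pilot fit's community distributions, and average [1 − ψ(1 − (1 − p)^J)]^S, here with J = 5 recorders and S = 100 trunks. This gives the expected fraction missed.

When it is near zero, judge the community hyperparameters separately, start chains with different indicators switched on, and examine every richness trace. A flat line at 52 does not establish precision. State any lasting immobility beside the estimate.

When the fraction exceeds roughly 15–20%, chains tend to mix better, but estimates are broad and often too high. They then suggest overlooked lichens without reliably counting them.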